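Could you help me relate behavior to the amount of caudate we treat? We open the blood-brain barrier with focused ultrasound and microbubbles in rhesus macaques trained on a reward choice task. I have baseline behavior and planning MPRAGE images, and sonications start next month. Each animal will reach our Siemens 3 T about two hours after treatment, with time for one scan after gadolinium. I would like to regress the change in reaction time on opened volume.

The usual approach is to repeat the MPRAGE after contrast and trace what brightens, but faint, patchy leakage blends into its strong tissue contrast, so your volumes may come out too small. FLASH flattens that background, yet vessels carrying gadolinium stay bright and can inflate the volume. Either error would distort your regression.

Use T1-weighted 3D variable-flip-angle turbo spin echo, listed on your scanner as T1-SPACE. Flowing blood loses signal along the echo train, while tissue holding leaked gadolinium stays bright.

1. Before contrast, acquire MPRAGE for registration and any oxygenation or susceptibility scans.
2. Set SPACE to TR 700 ms, TE about 6.4 ms, 0.5 mm isotropic voxels and a 128 × 128 × 96 mm field of view. Use transverse orientation, right-to-left phase encoding and prescan normalization. A 15-channel knee coil is suitable.
3. Keep the vendor's T1 preset for echo train length, bandwidth and flip angles. During piloting, shorten the train if foci blur and add averages if noise dominates.
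4. Inject 0.2 mL/kg of a 0.5 M agent (0.1 mmol/kg). About 2.5 hours after sonication is workable. Choose the scan delay from repeated pilot images, then fix both intervals.
5. Register to the anatomy and outline enhancement along the entire beam, since the skull can fragment the opening. Record any putamen involvement separately.
6. Confirm that large vessels are dark and the mirrored, untreated region lacks similar foci. Inspect three planes to exclude slow veins and choroid plexus.
7. Multiply the caudate voxel count by 0.125 mm³ to obtain your predictor.

The evidence for this choice is limited, and results differ between labs. In early sessions, book time for a post-contrast gradient echo scan too, alternate the order, and compare (target mean − mirrored mean) / noise standard deviation before committing your regression to these volumes.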